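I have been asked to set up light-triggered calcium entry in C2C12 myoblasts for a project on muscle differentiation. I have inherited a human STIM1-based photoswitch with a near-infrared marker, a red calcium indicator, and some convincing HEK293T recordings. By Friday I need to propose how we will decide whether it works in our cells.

What does the switch need from a myoblast? It needs Orai, since it forms no channel itself. I therefore cannot assume that my brightest cells will be my best. In a β-cell line, extra actuator can mean less response, despite near-universal responses in HEK293T. Whether muscle behaves that way is something I must measure.

I will include everything from faint to brilliant cells, nonresponders too. For each, I will record an unstimulated F0, calculate (F − F0)/F0 about 100 seconds into illumination, and plot it against marker intensity. My correlation test will be two-sided. I also want F0 plotted against intensity, in case elevated baselines are shrinking the quotient.

Parallel dishes will get the switch and human Orai1 on a single transcript. If responses decline with the switch alone, the matching channel should bring the bright cells back and leave expression largely irrelevant. A level plot of healthy responses would satisfy me.

Should the project turn toward native Orai's role in differentiation, I will lower the switch dose instead.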